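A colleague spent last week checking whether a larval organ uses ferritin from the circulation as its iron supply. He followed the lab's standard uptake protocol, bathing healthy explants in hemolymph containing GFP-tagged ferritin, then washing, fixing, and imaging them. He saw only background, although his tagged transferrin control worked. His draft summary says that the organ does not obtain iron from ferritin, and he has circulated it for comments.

The conclusion should read "inconclusive." His control shows that he can detect a carrier with about one tag for each iron atom. For ferritin, a few tags divided by several thousand atoms gives about a thousandfold less label for the same delivery. The tag might also obstruct uptake. Both possibilities are unproven, and better detection would help only with the first.

The most valuable change is to replace the healthy explants with ones that lack usable iron but move vesicles normally. He should culture these in untagged hemolymph from iron-fed or iron-restricted donors for 24–48 hours, then quantify a starvation marker against medium-only controls. In the fly prothoracic gland, suitable markers are Alas expression and red fluorescence after AGBE knockdown.

If only the iron-fed hemolymph reverses starvation, he should repeat with verified transferrin-depleted donors and with free iron. Continued rescue in the first case and none in the second would point to ferritin. Purified loaded ferritin should then beat empty or denatured protein. He could report support for ferritin as a source, leaving the entry route and other carriers open.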